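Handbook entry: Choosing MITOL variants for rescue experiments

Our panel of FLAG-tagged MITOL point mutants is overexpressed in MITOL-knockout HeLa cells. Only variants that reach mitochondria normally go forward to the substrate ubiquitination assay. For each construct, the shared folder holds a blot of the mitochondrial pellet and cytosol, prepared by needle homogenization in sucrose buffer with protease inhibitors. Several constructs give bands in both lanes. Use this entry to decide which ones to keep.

These blots come from homogenates in which nothing blocked p97/VCP. Correctly targeted MITOL can detach substantially after lysis, possibly through this ATPase, so rejecting every construct with a cytosolic band could discard good variants.

1. Repeat the preparations, including wild type, with 10 µM NMS-873 in the lysis buffer to inhibit p97. Work fast on ice. Leave living cultures untreated so that real relocation is preserved.
2. Pair each with a vehicle lysate, because the inhibitor's own contribution has not been demonstrated.
3. Remove nuclei, then pellet at 3,000 × g and 100,000 × g in turn, to separate heavy and light membranes from soluble protein.
4. Probe equal cell equivalents of input and fractions for FLAG, TOM20, PMP70 and LDH. The markers check separation only, since MITOL can leave while TOM20 stays.
5. Divide final supernatant signal by the three-fraction total, checking that total against input. A drop with inhibitor suggests a handling artifact. Otherwise, titrate the drug and test whether standing increases release.
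6. Reject a variant as mistargeted only if intact-cell imaging agrees, because real import failure also produces supernatant signal.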